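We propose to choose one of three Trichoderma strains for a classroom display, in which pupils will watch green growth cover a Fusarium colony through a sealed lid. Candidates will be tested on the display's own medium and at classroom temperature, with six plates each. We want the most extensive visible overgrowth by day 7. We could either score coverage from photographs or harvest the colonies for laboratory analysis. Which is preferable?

One might doubt that a laboratory winner will perform in school, but the test already uses the display's medium and temperature.

The proposal does resemble assays in which a top view is made to represent everything beneath it. That misleads when the aim is total colonization, since Trichoderma can creep under Fusarium along the agar or grow more thickly within the same area, leaving unequal strains looking alike.

Both things may happen on these plates, but neither could change the choice. The pupils will see only what shows through the lid, and a strain with abundant buried mycelium would be no more useful to them.

I recommend the photographs. Take them on day 7 under constant lighting, measure the percentage of each Fusarium colony that is visibly green, and choose the strain with the highest mean.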